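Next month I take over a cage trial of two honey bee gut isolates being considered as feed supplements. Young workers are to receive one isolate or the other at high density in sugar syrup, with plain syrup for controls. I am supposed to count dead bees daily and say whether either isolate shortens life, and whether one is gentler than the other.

As drafted, the syrup is the bees' only drink. That catches my attention because female Aedes aegypti fed dense Serratia marcescens in sugar live longer when given separate water. The gain is much greater with one attenuated mutant than with its wild type, so the apparent difference between them depends on the setup. I do not know that bees respond this way, but one feeder per cage would leave me unable to tell. Nor could I assume that adding water everywhere gives a better measurement.

First, and most important, I will split one cohort among six groups: each isolate and sterile syrup, with and without a water feeder. Each group gets replicate cages, with source colonies balanced across them. I will need twice the bees.

Second, I will hold age, syrup strength, bacterial density and feeding schedule constant across the water conditions. Those settings, and any fasting period, will come from our bee protocol, since a mosquito's daylong fast could kill workers.

Third, I will plate guts from every group a day or two after exposure. Bees carry their own gut bacteria, so I need selective plates or another identification step that distinguishes our isolates. I want to find them in most exposed bees and in no controls. That would establish their early presence, leaving the amount swallowed and long-term colonisation open.

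Fourth, I will count deaths daily and compare each isolate with its control and with the other isolate, within each water condition. The report will show the conditions separately.

Finally, I will use those results to plan later trials. If water affects neither survival nor the difference between isolates, one setup will serve for these isolates at this dose. If it affects either, both stay. Today I will order the extra cages and water feeders.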